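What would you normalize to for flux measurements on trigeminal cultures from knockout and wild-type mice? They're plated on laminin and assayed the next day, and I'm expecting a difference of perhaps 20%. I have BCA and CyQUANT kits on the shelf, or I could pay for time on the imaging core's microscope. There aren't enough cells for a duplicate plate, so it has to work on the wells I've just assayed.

I'd pay for the microscope and normalize to whole-well neuron counts, since variable glial content could hide or mimic a 20% difference. Fix straight after the run in 4% paraformaldehyde for 15 minutes, stain gently for beta-III-tubulin with Hoechst, and count blind. Record soma size and non-neuronal nuclei too, as either could differ by genotype. Brightfield images taken beforehand will reveal any cell loss.

- CyQUANT is the fallback if neuron-to-glia ratios match between genotypes, because it measures DNA from every cell.
- BCA comes last, because laminin adds substantial background when there are so few cells.

Put both genotypes on each plate, and treat each mouse or independent pool as one replicate.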